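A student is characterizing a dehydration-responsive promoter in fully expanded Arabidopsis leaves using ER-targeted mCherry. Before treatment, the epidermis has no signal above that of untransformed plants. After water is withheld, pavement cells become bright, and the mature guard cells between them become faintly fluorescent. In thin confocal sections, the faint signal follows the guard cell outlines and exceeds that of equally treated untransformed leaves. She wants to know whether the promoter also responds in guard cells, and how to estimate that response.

The interpretation follows from listing the ways a cell can acquire red signal.

1. Write the measured intensity as I = B + S + H + M + L. Here B is background, S is optical spillover, H is protein inherited through division, M is protein imported from neighbors, and L is protein made locally. Only L reports that cell's promoter activity.

2. Estimate B from guard cells of untransformed leaves given the same treatment and imaged at the same settings. Her signal exceeds this value.

3. Consider S. Spillover produces haze that disregards cell boundaries. Her thin sections show signal following the guard cell outlines, so S is small. Measuring away from shared walls keeps it so.

4. Consider H. These cells had finished dividing before the reporter appeared, so H is zero.

5. Consider M. An ER-targeted construct can yield some free mCherry, which at about 27 kDa passes through plasmodesmata. In connected tissue, such as adjacent root layers, it can give nonexpressing cells a faint nuclear and cytoplasmic glow. One then has to distinguish that glow from the ER network before assigning expression. This requires an open route from the bright cells. Mature guard cells lack functional plasmodesmata, and hers were already mature when induction began. M is therefore effectively zero.

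6. The expression reduces to L ≈ I − B, which is ordinary background subtraction.

7. Measure mean guard cell intensity at fixed, unsaturated settings and subtract the matching background. Average within each plant, then compare treated plants with watered ones, using plants as replicates.

The straightforward reading holds. The guard cells made their own reporter, and she can report a weak response in them alongside the strong response in pavement cells. No additional reporter is needed to exclude movement.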